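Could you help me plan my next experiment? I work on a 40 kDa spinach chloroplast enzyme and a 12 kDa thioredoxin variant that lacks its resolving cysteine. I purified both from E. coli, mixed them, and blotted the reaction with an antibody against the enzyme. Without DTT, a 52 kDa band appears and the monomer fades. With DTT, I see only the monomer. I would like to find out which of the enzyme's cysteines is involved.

Go ahead on the basis that you have a mixed disulfide. In leaf extracts, a band at this position could be the Rubisco large subunit, which can give more nonspecific signal without reductant. Your proteins were purified from E. coli, so there is no Rubisco in the reaction. Run each protein alone beside the mixture, and confirm that the band also reacts with a thioredoxin antibody. Then replace the enzyme's candidate cysteines with serine one at a time and repeat the reaction. A properly folded variant that loses the adduct points to the linking residue.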